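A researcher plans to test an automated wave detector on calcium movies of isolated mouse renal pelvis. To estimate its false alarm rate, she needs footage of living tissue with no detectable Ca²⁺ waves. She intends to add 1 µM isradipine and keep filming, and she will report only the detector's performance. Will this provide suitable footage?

A wave movie records fluorescence rising in successive cells, so a treated movie shows what that particular drug leaves running. In this tissue, 1 µM isradipine eliminates detectable waves within minutes, while 1 µM nicardipine largely preserves their frequency and spread. It follows that inferring L-type dependence would require comparing both across concentrations. Her false alarm rate, however, requires only an absence of waves, which isradipine supplies whatever it blocks. She should use isradipine alone, confirm by eye that the waves have gone, and count detections per minute in the footage that follows.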